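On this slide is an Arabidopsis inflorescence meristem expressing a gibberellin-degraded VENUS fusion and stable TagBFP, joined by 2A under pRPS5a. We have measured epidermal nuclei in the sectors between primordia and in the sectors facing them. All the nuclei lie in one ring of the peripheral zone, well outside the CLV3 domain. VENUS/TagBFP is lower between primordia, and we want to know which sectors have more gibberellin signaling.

Start by checking where the nuclei sit. With this promoter and fluorophore pair, the ratio drops at the meristem center even without a degron, so comparing center with periphery requires a baseline from a nondegradable line. Our nuclei, however, all come from one peripheral ring, where that baseline is nearly even. The central drop never enters the comparison. We therefore average the ratios for each sector type within each plant and compare the paired values as usual. The lower ratio indicates higher gibberellin signaling between primordia, and no correction is needed.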